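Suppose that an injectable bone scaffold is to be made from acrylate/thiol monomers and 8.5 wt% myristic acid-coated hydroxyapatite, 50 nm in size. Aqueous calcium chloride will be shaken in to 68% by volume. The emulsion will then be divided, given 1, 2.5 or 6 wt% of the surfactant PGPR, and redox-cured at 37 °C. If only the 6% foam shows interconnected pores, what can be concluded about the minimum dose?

Dividing one finished emulsion makes the samples comparable, but it also means that every dose meets an interface already covered by something else. In such a design, an apparent threshold may measure how much additive is needed to gain access, as well as how much is needed to act.

Here the covering is a shell of mineral around each droplet. Small amounts of PGPR added at this stage can leave the pores closed, probably because too little penetrates. The result would therefore show only that 2.5% is insufficient when added last. Treating 6% as necessary could put needless surfactant into a material that cannot be washed, with smaller pores and somewhat lower cell viability.

A fairer series uses separate batches, with PGPR added just before the last water portion. It should not go in at the start, when it can prevent a stable emulsion. Shake in two of three water portions in 25-second bursts, by hand or on a slow reciprocating mixer, since centrifugal mixing may fail here. Add the PGPR, diluted in an equal mass of the formulation's thiol, and shake in the third portion, which is thought to supply fresh interface.

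Laboratories report mixed results with this timing. Before naming a minimum, compare early, intermediate and final addition at 2.5%, and inspect the fracture surfaces for windows by electron microscopy.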